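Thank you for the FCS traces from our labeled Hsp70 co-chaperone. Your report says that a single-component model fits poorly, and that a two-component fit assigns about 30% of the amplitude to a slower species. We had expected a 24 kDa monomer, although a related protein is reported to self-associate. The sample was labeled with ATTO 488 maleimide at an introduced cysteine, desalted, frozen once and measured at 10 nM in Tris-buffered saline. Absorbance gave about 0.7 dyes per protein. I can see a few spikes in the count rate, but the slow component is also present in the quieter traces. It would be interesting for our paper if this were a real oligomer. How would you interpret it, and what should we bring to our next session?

My first suspicion is that the slow species is your monomer and the fast one is free dye. A dimer diffuses only about 1.26 times more slowly than a monomer, too little to resolve in this fit. In order of likelihood:

1. Free dye often survives one desalting step and counts toward your 0.7 labeling ratio. If the fast time matches ATTO 488 alone and the slow one is roughly four times longer, this is the explanation, and size exclusion will fix it.
2. Aggregates from labeling or freezing would explain the spikes, and smaller ones can persist in quiet traces. Amplitude is weighted by brightness squared, so 30% could represent very few particles. Spin at 100,000 g for 20 minutes and remeasure.
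3. A larger oligomer becomes plausible if the fast component matches monomer and the slow one survives purification and changes reversibly with concentration.

Please bring free dye, your buffer, the current sample, freshly gel-filtered labeled protein that has never been frozen, and concentrated unlabeled protein. We can titrate unlabeled protein from 10 nM to 10 µM into 10 nM labeled, with 0.01% Tween 20 to limit adsorption and 1 mM TCEP to prevent disulfide dimers. Progressive slowing would support self-association, which I would confirm by SEC-MALS for the paper.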